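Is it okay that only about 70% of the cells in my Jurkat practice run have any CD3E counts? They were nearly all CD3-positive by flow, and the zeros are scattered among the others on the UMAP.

Yes, that is normal. Droplet sequencing captures only a fraction of each cell's mRNA, so a moderately expressed gene will often be missed by chance. At an average of just 1.2 CD3E UMIs per cell, sampling alone would leave about 30% of cells at zero. Flow measures protein, which is far more abundant and fluctuates less, so nearly every cell can still stain positive.

The scattering is reassuring, since a separate population or damaged cells would tend to group together. For a quick confirmation, compare total UMIs in cells with and without CD3E. The zeros should have somewhat lower totals, and most should still show CD3D, CD3G or TRAC.

Keep those cells, and don't impute the missing counts. Deeper sequencing may raise detection if saturation is low, but isn't needed for a practice run. In real samples, identify T cells by cluster using several markers, because requiring CD3E in each cell would discard plenty of good ones.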